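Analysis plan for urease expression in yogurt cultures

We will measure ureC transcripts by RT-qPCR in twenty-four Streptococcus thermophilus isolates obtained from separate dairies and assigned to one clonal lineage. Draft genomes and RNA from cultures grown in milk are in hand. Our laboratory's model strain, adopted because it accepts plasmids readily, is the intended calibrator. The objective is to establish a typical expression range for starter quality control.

Before accepting the calibrator, we will compare its restriction-modification genes with those of the lineage, counting only intact coding sequences. Ready plasmid uptake may mean that it lacks a system its relatives carry, along with the methylation that system supplies. Shared ancestry cannot exclude this. In the highly clonal CC17 lineage of group B Streptococcus, about 90% of isolates have SagCOH1II, which restricts incoming DNA and boosts nanR transcription, while the laboratory strain BM110 lacks it and is atypically low. A quality range centered on such a strain could reject normal cultures.

Next, every isolate will be screened from its draft genome, with PCR for ambiguous calls. Genomic DNA will be challenged with an enzyme blocked by the methylation in question. Protection will indicate active methylation, and noncarrier DNA will serve as the cutting control. If calibrator and isolates share all active systems, this concern will be closed.

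For any system that differs, we will search immediately upstream of the urease operon for its motif and check candidate sites by methylation-aware sequencing. The expected carrier count will be 24 × p, with p taken from available genomes of the lineage.

We have no direct evidence that methylation affects ureC, so higher, lower and unchanged expression all remain possible. One carrier and one noncarrier will be assayed across a cDNA dilution series before working dilutions are set. At full efficiency, an F-fold increase corresponds to a Cq lower by log2(F) cycles.

These two controls will appear on all plates. Expression will be normalized to validated reference genes and compared by carrier status, with the isolate as the unit of replication. If the calibrator is a noncarrier, other noncarriers should cluster with it, and any failure to do so will be investigated separately. Should the groups differ, we will report a range for each and calibrate against a member of the majority group.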